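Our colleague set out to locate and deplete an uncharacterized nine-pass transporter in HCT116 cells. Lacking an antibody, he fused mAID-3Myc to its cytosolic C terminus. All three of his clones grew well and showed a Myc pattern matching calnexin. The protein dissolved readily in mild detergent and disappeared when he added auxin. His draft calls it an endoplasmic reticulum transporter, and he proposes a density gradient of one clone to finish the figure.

The draft establishes where the fusion accumulates, but the native transporter could reside elsewhere. A degron can impede export from early secretory compartments, and every check he ran could still pass. A minor pool reaching the proper membrane may sustain growth. Further clones carry the same fusion, and a gradient would simply find that fusion in the same place.

He should replace the gradient with a matched knock-in bearing only 3Myc. He should then image the two lines side by side, untreated, at several cell-cycle stages, with calnexin, Golgi and later compartment markers. For each cell, he should divide background-corrected Myc intensity inside each marker mask by the total. A shared blot may also reveal altered processing, once tag mass is allowed for.

If the difference exceeds the variation among clones, the small tag supplies the working assignment. A second tag position should test that assignment, especially if it is again the endoplasmic reticulum. Nobody knows how common this problem is in mammalian cells, so his claim may survive.

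Either way, his existing clones can serve for depletion, subject to normal untreated behavior, degron-free rescue and agreement with an independent knockdown.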